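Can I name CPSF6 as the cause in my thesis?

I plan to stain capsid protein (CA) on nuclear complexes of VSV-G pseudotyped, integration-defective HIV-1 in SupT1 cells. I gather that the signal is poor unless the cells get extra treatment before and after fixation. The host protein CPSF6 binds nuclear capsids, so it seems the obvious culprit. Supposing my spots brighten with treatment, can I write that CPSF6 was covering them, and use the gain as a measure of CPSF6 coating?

You can call CPSF6 the likely mask, but you can't state it as the cause or build a coating assay on it.

The staining effect itself is solid. SupT1 nuclear complexes carry CA that antibodies barely detect until the cells have had both PF74 and methanol, while TZM-bl cells need only one of them. PF74 does displace CPSF6. However, it can also open capsids and move them out of speckles, and either change might expose CA. Why T cells need methanol as well remains unresolved. A gain in brightness cannot separate these possibilities.

For your stain, pulse with 15 µM PF74 for 2 hours after nuclear entry, fix in formaldehyde, permeabilize, and finish with 10 minutes in ice-cold methanol. Check nuclear integrase spot counts against a DMSO control, and examine location, integrity and DNA exposure without the drug.

Drop the coating measure and, if the spots brighten, write: "PF74 and methanol together revealed nuclear CA, which had probably been masked by CPSF6."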